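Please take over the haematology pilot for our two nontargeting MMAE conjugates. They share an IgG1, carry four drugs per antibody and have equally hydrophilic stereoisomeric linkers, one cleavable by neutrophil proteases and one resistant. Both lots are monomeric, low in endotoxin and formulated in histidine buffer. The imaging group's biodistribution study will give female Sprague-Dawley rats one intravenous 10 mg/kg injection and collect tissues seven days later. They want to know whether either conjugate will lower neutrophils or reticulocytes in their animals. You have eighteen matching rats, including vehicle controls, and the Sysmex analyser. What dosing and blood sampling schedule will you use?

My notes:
The dose should match the imaging study, so one intravenous injection at 10 mg/kg, with six rats each for the two conjugates and histidine vehicle. A dose range would thin the groups to answer something nobody asked. Aggregates, endotoxin and unequal hydrophobicity could all muddy the comparison, but the lots and linkers already deal with those. I can't assume the resistant conjugate is harmless, since nonspecific uptake and lysosomal breakdown could still release payload.

Can I simply copy their day seven collection? MMAE kills dividing marrow precursors, and blood counts fall once the maturing reserve runs out. In rats that takes only a few days. Reticulocytes should drop by about day three, with neutrophils probably lowest around days four to six. After a single dose, both could be recovering or overshooting by day seven. A normal terminal count might therefore have me reporting no effect in animals that were substantially depleted two days earlier. They asked whether counts will fall, so I need to look inside that week as well as at its end.

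Repeated bleeding could itself raise reticulocytes and disguise suppression. However, a 220 g female has roughly 14 mL of blood, and three survival samples of 0.25 mL remove only about five percent. That should supply the Sysmex in manual mode, and identically bled controls will show whatever small response it provokes. I don't need separate animals for each time point.

I'll take a baseline three days before dosing, randomise by weight, inject on day zero, and bleed all eighteen on days three and five, then terminally on day seven. Each EDTA sample gets absolute neutrophil and reticulocyte counts, compared with that day's vehicle group. My one precaution is to use the tail vein at the same morning hour throughout, including the last sample, because site and time shift leucocyte counts. I'm fairly confident this will catch any substantial dip, and I'll report the lowest observed counts separately from those at tissue collection.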